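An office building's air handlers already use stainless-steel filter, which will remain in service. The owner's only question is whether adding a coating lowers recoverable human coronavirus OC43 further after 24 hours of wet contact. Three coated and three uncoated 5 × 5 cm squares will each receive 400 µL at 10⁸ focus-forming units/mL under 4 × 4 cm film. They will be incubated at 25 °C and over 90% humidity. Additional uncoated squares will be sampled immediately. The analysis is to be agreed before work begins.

The primary outcome will be the standard log reduction of coated filter against uncoated filter.

Bare stainless-steel filter itself cuts recoverable OC43 by about 4.5 log under these conditions. This causes trouble when a score near zero is taken to mean that a coating has no activity, or when the performance of the whole article is wanted. Those questions require plastic incubated for the same time, to separate the steel's effect from natural decay.

The owner is asking only what a coating adds to steel that will be used anyway. Uncoated filter is the actual alternative, so whatever it removes belongs in the baseline. No result on plastic would alter that comparison, and the analysis will proceed as follows.

1. Each titre will be multiplied by its recovery volume and divided by the 16 cm² contact area to give focus-forming units per cm².
2. These values will be converted to log₁₀, and the mean and standard deviation will be calculated for each group.
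3. The immediate samples will be used to confirm the dose and the consistency of recovery.
4. The 24-hour uncoated mean will be compared with the detection limit, since that gap is the largest reduction the run can measure. If the uncoated squares are not countable, the run will be repeated with more sensitive titration.
5. The reduction will be calculated as the uncoated mean minus the coated mean, both at 24 hours, with a 95% confidence interval. If coated squares yield no detectable virus, it will be stated as a lower bound.

A positive value will mean that the coating leaves less virus than the existing filter, and a negative value that it leaves more. An interval spanning zero will be reported as no demonstrated improvement in wet contact. The coating will be recommended only if the reduction is clearly above zero; otherwise the owner will be advised to keep the filter uncoated.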